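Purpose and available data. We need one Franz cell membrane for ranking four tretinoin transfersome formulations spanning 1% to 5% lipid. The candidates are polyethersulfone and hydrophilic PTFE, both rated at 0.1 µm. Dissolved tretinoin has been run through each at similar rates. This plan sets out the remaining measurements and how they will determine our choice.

Matching solution rates leave the choice open, because vesicles may cling to one polymer and appear to release slowly. Picking the widest separation between solution and transfersomes could therefore select the more distorting membrane.

1. We will test all four formulations, with the 5% level mandatory, on both membranes after presoaking in receptor medium. Equally concentrated tretinoin in the same solvent will be the control. Each combination gets six cells and eight hours of sampling.

2. We will regress sampling-corrected cumulative release per area on root time over its linear range. The slope estimates rate, and the squared horizontal intercept estimates lag.

3. We will measure retained tretinoin after sonicating each chopped membrane in ethanol for 15 minutes.

4. Our primary analysis will be each donor's between-membrane rate ratio and confidence interval. A composition-dependent shift exceeding scatter, or a rank reversal, indicates interference.

5. Slower release together with longer lag and greater retention disqualifies a membrane. We will favor consistently low retention and short lags, and assay receptor lipid, because speed alone does not establish accuracy.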